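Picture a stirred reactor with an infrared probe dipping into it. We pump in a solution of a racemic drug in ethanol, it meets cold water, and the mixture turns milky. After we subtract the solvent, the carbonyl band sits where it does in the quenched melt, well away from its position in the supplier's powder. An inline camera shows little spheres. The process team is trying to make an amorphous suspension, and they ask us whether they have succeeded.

We can't tell them yet. Infrared, like Raman, reports on a bond's local surroundings. Our band argues against the supplier's crystal form, but another packing could give that carbonyl much the same surroundings as the melt. And the spheres? A droplet can crystallize and keep its outline.

So we test for order directly. Draw samples at the inlet, from the bulk and from any crust on the wall, starting at the first cloudiness and repeating every few minutes through the hold. Put each one, still wet, between crossed polarizers and rotate the stage. Look for birefringence both inside and outside the spheres. If the particles are too small to judge, use X-ray diffraction on the wet slurry. Don't rely on second harmonic imaging here, because racemates often form centrosymmetric crystals, which stay dark.

Then compare the entire spectrum with the melt, watching for sharpened bands or shoulders. Confirm any suspected new form by powder diffraction, remembering that drying may alter it, and repeat the batch. How often such forms hide behind a band is poorly known. You may say "amorphous" once the full spectrum agrees and your own search finds no order.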